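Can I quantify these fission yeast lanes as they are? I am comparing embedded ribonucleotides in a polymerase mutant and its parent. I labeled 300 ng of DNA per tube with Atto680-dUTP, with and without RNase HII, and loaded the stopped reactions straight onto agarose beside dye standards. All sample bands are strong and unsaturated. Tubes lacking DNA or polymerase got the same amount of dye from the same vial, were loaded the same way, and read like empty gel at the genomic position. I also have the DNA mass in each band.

These bands arise when RNase HII nicks DNA at embedded ribonucleotides and the polymerase inserts fluorescent dUTP starting from those nicks. Any nicks already in the DNA can be labeled too. Electrophoresis then carries unused nucleotide well ahead of the genomic band.

Direct loading becomes misleading when the dye stock contains fluorescent impurities that run with the DNA. That is expected with CF680R-dUTP and happens with some Atto680-dUTP batches, and it calls for a P30 spin column before loading. However, your unpurified controls contained the full amount of the same dye and are blank. The lane without DNA rules out appreciable comigrating fluorescence, and the lane without polymerase rules out appreciable dye sticking to DNA. You can therefore quantify the gel you have.

1. Integrate each genomic band and the corresponding area in the control lanes, using the same box size and local background correction throughout.
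2. Plot the intensity of the standards against their dye amounts and fit the slope. Make sure your samples fall within the linear range.
3. For each reaction, calculate dye per microgram as (band intensity − no-polymerase intensity) / (slope × micrograms of DNA in the band).
4. For each strain, subtract the value without RNase HII from the value with it. This removes the contribution of preexisting nicks.
5. Divide the mutant's corrected value by the parent's, and use independent DNA preparations to estimate the uncertainty.
6. If you have not yet established assay linearity, label mixtures of ribonucleotide-rich and parental DNA, keeping the total at 300 ng. Signal should rise linearly with the ribonucleotide-rich fraction.

Present the answer as a fold difference. The polymerase may add several labels at each site, so an absolute count would require standards of known nick density. When you open a different dye batch, run those two controls again.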